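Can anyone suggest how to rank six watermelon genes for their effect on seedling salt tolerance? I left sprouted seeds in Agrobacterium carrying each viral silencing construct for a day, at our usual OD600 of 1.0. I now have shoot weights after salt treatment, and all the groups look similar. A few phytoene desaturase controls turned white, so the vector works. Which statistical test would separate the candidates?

Hold off on ranking, because most of your plants may be unsilenced. An OD600 of 1.0 suits leaf infiltration, but in day-long seed soaks it can reduce success severalfold. Try a simple one-day soak at 0.4, mixing two parts of suspension at 1.0 with three parts buffer. Leave out vacuum, surfactant and cysteine. That density is workable in watermelon, though not proven best, so check 0.2 through 1.0 with matched empty vectors and maximise usable silenced plants per seed. Then confirm knockdown by RT-qPCR and redo the salt assay.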